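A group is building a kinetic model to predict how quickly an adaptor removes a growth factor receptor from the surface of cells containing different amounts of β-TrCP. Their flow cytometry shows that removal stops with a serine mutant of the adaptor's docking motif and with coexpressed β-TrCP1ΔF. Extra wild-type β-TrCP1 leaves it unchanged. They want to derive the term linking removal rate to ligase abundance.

Measure removal in cells lacking both β-TrCP paralogs, with and without add-back, before writing any ligase term. The reason follows from what each manipulation changes.

As a simple bookkeeping model, let activity equal B + L + P. Here B needs no motif, L uses the motif and ligase, and P uses the motif and another partner. Mutation eliminates the site, leaving B. The ΔF protein masks the site, which can also leave B. Both differences therefore estimate L + P. Extra wild-type protein cannot split that sum, because its occupancy is unknown.

Knockout leaves the site available, giving B + P for the normal adaptor and B for the mutant. Their difference estimates P. First divide each readout by its matching no-adaptor readout to allow for baseline shifts. If the difference vanishes and add-back restores it, assign the motif-dependent activity to L. If it remains, retain P.

Knockdown leaves an unknown part of L, so surviving activity cannot establish P. Experimental support is limited to HIV-1 Vpu and varies between laboratories, so check each cell type you model.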